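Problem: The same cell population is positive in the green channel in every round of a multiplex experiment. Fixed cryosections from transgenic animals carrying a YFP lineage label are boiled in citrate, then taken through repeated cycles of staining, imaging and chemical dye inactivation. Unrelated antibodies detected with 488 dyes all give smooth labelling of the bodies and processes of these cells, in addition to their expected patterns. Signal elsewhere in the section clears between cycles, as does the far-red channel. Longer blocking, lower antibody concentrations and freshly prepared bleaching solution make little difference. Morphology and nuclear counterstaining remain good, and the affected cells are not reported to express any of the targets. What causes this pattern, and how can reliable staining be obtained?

The likeliest cause is surviving YFP fluorescence. YFP fills cell bodies and processes, is excited at 488 nm, and resists chemical bleaching because its chromophore is buried inside the protein. Boiling in citrate can quench GFP yet leave YFP bright, so the reporter could account for all the green signal in these cells. Survival varies between labs, so test your own line.

To check, take transgenic and YFP-negative sections through retrieval and one bleach without antibodies, then image at your usual settings. Signal only in the transgenic section confirms YFP. Signal in both suggests autofluorescence, which is usually granular and visible in several channels. If both are dark and your panel includes anti-GFP, later secondaries may be binding that antibody, since bleaching leaves it in place. In that case, move it to the last round.

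The most reliable fix is to reserve green for YFP and detect your targets with orange and far-red dyes, such as Alexa Fluor 555 and 647. This adds cycles but gives you the lineage label in every round. Alexa Fluor 555 can resist bleaching, so check that it clears, and save it for the last round if it does not.

If you need green, use it for targets that you will score only outside these cells. You can also subtract a registered post-bleach image taken at identical settings before each round, although weak staining will remain uncertain. Treat existing green results in these cells as unproven until repeated in another channel.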